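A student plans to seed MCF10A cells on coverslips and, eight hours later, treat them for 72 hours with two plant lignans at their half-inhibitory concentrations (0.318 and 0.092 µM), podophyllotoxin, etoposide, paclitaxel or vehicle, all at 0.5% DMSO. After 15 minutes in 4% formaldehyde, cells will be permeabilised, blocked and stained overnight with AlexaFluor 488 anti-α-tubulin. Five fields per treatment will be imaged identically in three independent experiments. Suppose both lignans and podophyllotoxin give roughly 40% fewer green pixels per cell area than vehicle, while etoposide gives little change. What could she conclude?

Formaldehyde fixes the microtubule network in place, and the antibody reveals it as bright filaments. When microtubules depolymerise, their tubulin becomes diffuse or is lost during processing, so fewer pixels exceed a fixed threshold. Dividing by cell area allows for differences in cell coverage.

DMSO can promote tubulin assembly, but that takes concentrations of roughly 5–10%. At 0.5%, any effect over three days should be small, and the vehicle cells receive the same exposure, so the solvent cannot account for a 40% difference.

She can conclude that both lignans reduce the microtubule network in MCF10A cells, as the known destabiliser podophyllotoxin does. Etoposide inhibits topoisomerase II, and its lack of effect argues that the loss is not simply a general response to a cytotoxic drug. The lignan used at 0.092 µM achieves a similar effect at about 3.5-fold lower concentration. The results support microtubule destabilisation as their mode of action, although the 40% describes stained area and is not a direct measure of polymer mass or tubulin binding.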